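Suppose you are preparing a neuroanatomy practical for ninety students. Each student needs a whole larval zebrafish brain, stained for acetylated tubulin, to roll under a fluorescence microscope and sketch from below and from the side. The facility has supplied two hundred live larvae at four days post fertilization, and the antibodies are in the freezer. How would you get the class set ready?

Dissecting ninety paraformaldehyde-fixed heads would consume your working day. Instead, anesthetize the larvae and fix them overnight at 4°C in 2% trichloroacetic acid, made in phosphate-buffered saline with 1% Triton X-100. Wash, then rock in 1 mg/mL collagenase for 10–20 minutes, washing again as soon as they start disintegrating. Now swirl gently in a dish. The bodies fall apart, leaving whole brains ready for tubulin staining. Yield is unmeasured, so rehearse with a few. Keep your students on fluorescence, because this fixative blurs bright-field anatomy and preserves some other antigens poorly.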